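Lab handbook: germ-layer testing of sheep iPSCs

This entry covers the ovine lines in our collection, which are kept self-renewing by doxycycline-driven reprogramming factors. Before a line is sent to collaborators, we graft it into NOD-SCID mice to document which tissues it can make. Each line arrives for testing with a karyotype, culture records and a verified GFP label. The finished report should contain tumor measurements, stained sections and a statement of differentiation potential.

1. Maintain 2 µg/mL doxycycline until collection, then inject 1.5 million cells subcutaneously without matrix. Use at least six mice per group, as half may grow nothing.
2. Supply 2 mg/mL doxycycline water from injection. Follow untreated controls equally long for a fair comparison.
3. **Continue until the tumor nears 10 mm**, respecting humane limits and allowing roughly seven weeks. Stopping after a fortnight leaves little tissue, which may still depend on the transgenes.
4. **Give plain water for only seven days, then harvest.** Regression can start within days, so a month's wait risks a false negative.
5. Measure daily during withdrawal. To preserve tissue, harvest immediately if the diameter halves or reaches 5 mm.
6. Supplement histology with βIII-tubulin, smooth muscle actin and SOX17 stains, because morphology can miss lineages. Require GFP overlap to exclude mouse cells.
7. Record positives as three-lineage differentiation after induced growth, since complete reprogramming remains unproven.

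This schedule is borrowed from sparse porcine evidence. Chart growth and regression for every sheep line, and pilot any longer withdrawal in additional mice.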